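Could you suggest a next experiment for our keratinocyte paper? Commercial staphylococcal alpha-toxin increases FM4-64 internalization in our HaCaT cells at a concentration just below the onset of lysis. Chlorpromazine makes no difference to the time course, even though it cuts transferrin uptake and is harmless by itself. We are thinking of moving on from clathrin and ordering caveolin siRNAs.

Before ordering, check whether chlorpromazine and toxin together permeabilize your cells. Extra injury can mask inhibition even when each is harmless separately, though I can't say whether that happens with alpha-toxin.

Repeat at your current concentration and several lower ones, including vehicle, each agent and the pair. Score the percentage of propidium iodide-positive cells while uptake is occurring. Judge the drug where stimulation persists, permeabilization is below roughly 5% and the pair does no additional harm. If a block emerges there and disappears only as damage climbs, your original dose cannot exclude clathrin.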